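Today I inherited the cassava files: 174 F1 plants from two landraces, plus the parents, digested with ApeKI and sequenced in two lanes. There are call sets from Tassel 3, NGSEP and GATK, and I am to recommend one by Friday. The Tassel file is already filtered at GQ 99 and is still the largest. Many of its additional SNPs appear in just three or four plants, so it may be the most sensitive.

Three or four carriers is too few, since a parent's allele should reach at least about half the progeny. Those are probably monomorphic sites with false heterozygotes, which survive GQ 99 and escape comparisons of shared, segregating markers.

I'll bin all sites by heterozygosity: AA×AA under 0.2, AA×aa over 0.8, and otherwise AA×Aa, or Aa×Aa if minor allele frequency exceeds 0.37. Each bin gets its own count of incompatible genotypes, including every minor-allele call in AA×AA. Then I'll vary GQ and compare callers where their segregating bins hold equally many calls.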